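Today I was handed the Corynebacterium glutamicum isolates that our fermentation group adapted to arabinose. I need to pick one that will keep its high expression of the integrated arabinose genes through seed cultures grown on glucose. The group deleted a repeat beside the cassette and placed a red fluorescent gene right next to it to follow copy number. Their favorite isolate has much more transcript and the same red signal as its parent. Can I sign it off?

These readings could arise from a regulatory mutation or from a duplication that stops short of the useless red gene. Duplications can form without the deleted repeat, and the resulting copies could collapse on glucose. I don't know their frequency in this species, so I must check.

I'll run qPCR on arabinose-grown cells, comparing the selected genes with a distant single-copy locus. Subtracting the parent's target-minus-reference Ct from the isolate's gives ΔΔCt, and dosage is 2^(−ΔΔCt) if efficiencies approach 100%. Dosage clearly above parental replicates indicates amplification, whatever the red signal says.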